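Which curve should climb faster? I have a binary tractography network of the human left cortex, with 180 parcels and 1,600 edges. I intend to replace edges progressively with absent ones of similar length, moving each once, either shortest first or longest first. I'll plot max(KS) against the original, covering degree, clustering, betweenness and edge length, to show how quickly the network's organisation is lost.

Best answer: You are measuring damage with a summary that ignores node identity. Such a summary notices when a whole population of values slides up or down, but can miss members trading places, so its response needn't track the importance of the damage.

Your length matching keeps the edge length distribution nearly still. Moving short edges disturbs clustering across the network, probably by opening the many triangles among neighbours. Moving long edges does more to change which parcels are best connected, and that needn't alter any distribution much. Taken alone, your plot would suggest that long connections hardly matter.

So expect the shortest-first curve to climb faster, almost entirely through clustering, even though longest-first rewiring displaces hubs more. Moving just a few percent of edges may give a score as high as that of a well-fitted generative model, although the evidence on size is thin and your network may differ.

Average about 30 runs per order, add a random order, and plot the four KS components separately. Since a low max(KS) mainly tells you that short-range structure has survived, give long-range damage its own panel. Show the fraction of original edges over 90 mm that remain, alongside the correlation between each parcel's original and rewired degree.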